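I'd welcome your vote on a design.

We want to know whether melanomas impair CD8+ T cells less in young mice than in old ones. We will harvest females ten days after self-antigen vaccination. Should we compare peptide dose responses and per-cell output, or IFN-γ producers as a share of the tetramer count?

That share relies on compromised cells staying identifiable. When their marker fades, the worst cases escape the total. Some microglia lacking the actin regulator Arp2/3, for instance, lose much of their identifying CD11b for unknown reasons, so routine gating can discard the most abnormal brain immune cells.

Tetramer binding can similarly fail in your tumors, probably through low receptor density or affinity. The age group that stains worse could look fitter.

I vote for dose responses. Missed staining can outweigh lost IFN-γ production here, which disqualifies tetramer as the denominator. Reveal responders with five hours of 1 µg/mL peptide, run tenfold dilutions, and normalize to each sample's plateau. Compare sensitivity, IFN-γ brightness and CD107a exposure with each animal's spleen, then between ages.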